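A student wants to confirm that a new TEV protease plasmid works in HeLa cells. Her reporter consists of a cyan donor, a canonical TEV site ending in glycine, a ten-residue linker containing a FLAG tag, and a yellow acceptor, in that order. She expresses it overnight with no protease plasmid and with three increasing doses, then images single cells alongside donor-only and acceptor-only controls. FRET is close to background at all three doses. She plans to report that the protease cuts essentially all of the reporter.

**Question 1. When is overnight expression insufficient for cleavage, and does that concern apply here?**

A TEV site placed directly against a folded domain can remain mostly uncut in cells, probably because the protease has trouble reaching it. Replacing glycine at P1′, the position just after the cut, can then nearly abolish cleavage. Her reporter retains that glycine, and its FLAG linker puts about ten residues, many of them charged, between the site and the acceptor. The crowded junction is absent, so she can analyze the experiment as usual.

**Question 2. How should she turn her images into a cleaved fraction?**

She first subtracts background and uses the single-color controls to correct for donor bleed-through and direct excitation of the acceptor. She then calculates FRET efficiency E for each cell and, at each dose, takes R = E(with protease)/E(without protease). The cleaved fraction is approximately 1 − R. Next, she plots the individual cells against dose. Values that cluster near zero, with no further fall as the dose rises, show that cleavage has reached its plateau.

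Finally, she checks the calibrated donor-to-acceptor ratio, as she would for any linked pair of fluorescent proteins. A value near one means that both partners are still present in equal amounts. A rising ratio would suggest that the released acceptor is being lost, which she could investigate with a proteasome inhibitor.

**Question 3. What should she conclude, and does she need another construct?**

Her planned reading is right. Cutting separates donor from acceptor, so complete cleavage should bring FRET close to zero, and she sees this even at her lowest dose. There is no large residual signal to explain. Once the routine corrections and checks are done, she can report essentially complete cleavage, keep the reporter as it is, and use the lowest effective dose in later experiments.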